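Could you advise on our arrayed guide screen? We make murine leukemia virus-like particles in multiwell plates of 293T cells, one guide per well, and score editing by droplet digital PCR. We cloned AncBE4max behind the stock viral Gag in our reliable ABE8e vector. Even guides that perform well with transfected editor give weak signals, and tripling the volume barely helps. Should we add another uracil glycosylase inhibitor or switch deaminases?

The usual response is to rebuild the enzyme, but that assumes enough of it reaches the cells. Your editor is made as one chain with Gag, whose native coding sequence can hold back production in every well. Transfecting the editor alone bypasses this, and ABE8e may be fast enough to succeed when scarce. Extra volume could merely saturate uptake with underfilled particles.

First, order the fusion's Gag with human-optimized codons and identical amino acids. Keep the export and localization signals, cleavage site, tag, editor and helper as they are.

Next, choose several validated guides and produce old and new particles on the same plate. Run Cas9 and p30 ELISAs, then divide one by the other to tell fuller particles from more particles. You might gain about twice the cargo, though the evidence is narrow and your format needs its own check.

Finally, titrate both and compare each guide at equal p30. If loading and editing improve together, use the new plasmid throughout. If loading stays flat, check fusion expression and plasmid ratios. If only loading improves, investigate guide packaging, release and your two enzyme ideas.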